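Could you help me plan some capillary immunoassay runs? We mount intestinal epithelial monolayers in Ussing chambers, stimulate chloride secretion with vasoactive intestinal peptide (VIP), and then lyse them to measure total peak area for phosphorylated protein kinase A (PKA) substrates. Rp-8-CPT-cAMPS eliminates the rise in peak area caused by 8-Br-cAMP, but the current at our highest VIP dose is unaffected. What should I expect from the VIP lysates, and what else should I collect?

Most people would start from the unchanged current and pencil in unchanged peaks. However, secretion may run at full speed on a small pool of PKA near the channels, while your instrument sums substrates from the entire cell. Plan for a partial loss of the VIP-evoked signal.

1. Titrate VIP against cAMP, peak area and current under matched conditions. Each has its own reserve, and a very sensitive current does not establish any for phosphorylation.

2. Give priority to comparing VIP and analog at doses yielding similar peak areas. Include basal samples with and without antagonist, and compute inhibition as 1 − (area gained over basal with antagonist)/(area gained over basal without antagonist). Complete block of the analog can sit alongside partial block of VIP and a normal maximal current.

3. Repeat using H89, which competes with ATP and may inhibit VIP more than the analog. It is not selective, so confirm with the peptide inhibitor PKI and its inactive control. Prove delivery through reduced phosphorylation, since permeant PKI can fail where viral expression works.

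4. Record complete VIP curves with each inhibitor. Report maximal current and ΔpEC50, the control value minus the inhibited value, giving a fold shift of 10^ΔpEC50. The antagonist may move the curve a few fold without lowering its plateau. H89 and PKI may lower the plateau.

5. Partly block adenylyl cyclase at submaximal VIP. With well-mixed cAMP roughly proportional to dose, a remaining fraction f predicts a 1/f shift, so one quarter predicts fourfold. An unmoved curve suggests locally saturated sites. Check for resistant cyclase by verifying that cAMP and peak area drop and testing whether a receptor producing less cAMP is easier to inhibit.

This forecast comes from limited smooth muscle work that did not measure local cAMP. If your curves reveal little secretory reserve, current may follow peak area closely.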